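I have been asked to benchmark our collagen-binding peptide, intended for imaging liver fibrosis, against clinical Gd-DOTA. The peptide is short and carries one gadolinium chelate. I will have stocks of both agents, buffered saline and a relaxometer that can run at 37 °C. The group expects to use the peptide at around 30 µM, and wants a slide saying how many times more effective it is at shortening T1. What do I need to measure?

My first instinct is to divide one fitted slope by the other, but that assumes each agent has a single r1. Gd-DOTA does over this range. A short peptide with one chelate can have about twice the r1 at 2 mM that it has at 20 µM. Ours might change less or not at all, so I need to find out. If it does climb, a slope dominated by millimolar tubes would credit it with performance it lacks at 30 µM.

I will start by having both stocks assayed for Gd. From each I will make triplicates at 0.02, 0.2 and 2 mM, which covers two decades, and add 0.03 mM because that is where we intend to work. I also need several tubes of the same buffer alone. Everything gets a T1 measurement at 37 °C.

Then I will work out r1 tube by tube, as [1/T1(sample) − 1/T1(buffer)]/c, using seconds and mM Gd, and plot it against concentration.

The tubes I care about most are the hardest to measure. At the bottom of the range the agent barely lifts the rate above the buffer's, so a 1% error in the rates turns into something like 5% in r1. A blank that is slightly off would give me a convincing but false trend. Fortunately, my benchmark doubles as a control. If Gd-DOTA drifts along with the peptide, I go back to the blanks and dilutions. If it stays level while the peptide rises, I believe the rise.

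The slide must state the medium, field and temperature. Any claim about serum, collagen-bound probe or a different scanner field will need measurements in those conditions.

If the peptide's r1 is level within error, I will present the ratio of ordinary slopes. If it varies, I will show the full curve and give the ratio at 30 µM, labelled with that concentration.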